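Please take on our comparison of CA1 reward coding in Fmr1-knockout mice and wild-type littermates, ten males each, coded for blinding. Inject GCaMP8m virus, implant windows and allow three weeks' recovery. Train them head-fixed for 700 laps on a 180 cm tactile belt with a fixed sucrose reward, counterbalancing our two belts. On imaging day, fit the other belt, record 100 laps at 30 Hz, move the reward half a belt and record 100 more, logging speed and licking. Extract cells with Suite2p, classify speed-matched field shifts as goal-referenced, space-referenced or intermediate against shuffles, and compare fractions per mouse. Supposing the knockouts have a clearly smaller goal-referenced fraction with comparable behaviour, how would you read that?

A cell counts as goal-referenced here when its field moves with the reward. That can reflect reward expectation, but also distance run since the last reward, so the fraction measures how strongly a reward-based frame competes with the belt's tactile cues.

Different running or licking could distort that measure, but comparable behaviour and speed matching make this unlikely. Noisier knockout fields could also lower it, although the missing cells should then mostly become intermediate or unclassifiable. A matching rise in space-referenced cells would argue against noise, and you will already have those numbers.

That leaves the change of belt on imaging day, and the question is whether it affects the comparison you want to make. In a second environment with the same task, mice may rely more on the reward routine and less on the cues. Findings on this are mixed across labs, so look at your wild-type fractions to see how much goal referencing your setup produces.

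Such a bias becomes a confound when one condition is measured on the first belt and another on the second, because novelty and order then change together. Your comparison is between genotypes with identical histories. All twenty mice have 700 laps with a fixed reward, all are imaged on their second belt, and none has seen the reward move before. Counterbalancing covers the physical differences between belts. Belt history is therefore a shared condition of the test, and you are making no claim that requires separating novelty from order.

I would proceed with the plan unchanged. If the knockouts have a clearly smaller goal-referenced fraction with comparable behaviour, my reading is that their CA1 fields are less often anchored to the reward in this task.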